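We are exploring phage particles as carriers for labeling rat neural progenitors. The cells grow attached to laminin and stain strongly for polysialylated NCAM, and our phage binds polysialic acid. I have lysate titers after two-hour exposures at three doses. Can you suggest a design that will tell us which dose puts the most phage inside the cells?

Build the design around stripping with free polysialic acid, sold as colominic acid sodium salt. Without stripping, your dose curve may mostly describe attachment. I would avoid an acid rinse, which risks injuring the progenitors and leaving phage behind, and I would not expect a protease to kill all the bound particles.

1. Prepare paired wells for every dose, and wash them twice with medium after exposure.
2. Add medium containing 1 mg/mL colominic acid for five minutes at 37 °C. Repeat twice with fresh solution, so that released phage stays occupied by soluble sugar.
3. Wash five times in PBS, detach the cells, and wash twice more.
4. Lyse only one member of each pair, using a buffer your phage survives.
5. Plate both, and deduct the unlysed titer from its partner's.

Watch the highest dose especially. A substantial unlysed titer makes the difference unreliable and calls for more competitor or extra rounds. Experience with this method is limited to one neuroblastoma line, so inspect morphology and check that progenitors loaded at 4 °C strip to background.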